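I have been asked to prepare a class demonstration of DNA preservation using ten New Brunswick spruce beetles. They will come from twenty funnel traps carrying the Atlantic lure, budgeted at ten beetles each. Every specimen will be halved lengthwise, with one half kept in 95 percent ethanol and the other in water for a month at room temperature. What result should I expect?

A stock pheromone recipe gives me pause, since local populations may signal differently and respond weakly. Indeed, eastern spruce beetles come some four to eleven times as readily to MCOL, seudenol and terpenes without frontalin, probably because that matches their own output.

But a weak bait could hurt me only by leaving too few specimens or by making the compared groups differ. I need ten of an expected 200, and each beetle supplies both treatments. Better bait could not change the answer. I will keep the Atlantic lure and expect much more intact DNA from the ethanol halves.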